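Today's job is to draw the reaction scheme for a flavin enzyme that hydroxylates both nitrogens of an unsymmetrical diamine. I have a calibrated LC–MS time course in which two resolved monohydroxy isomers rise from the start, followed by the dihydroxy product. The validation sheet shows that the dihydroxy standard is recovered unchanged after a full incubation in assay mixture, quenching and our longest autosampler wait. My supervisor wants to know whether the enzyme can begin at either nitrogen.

Could either isomer come from the final product? That happens when a labile compound, such as dihydroxyarginine, loses a hydroxyl during incubation or handling. Here the dihydroxy standard survives both, so aging the samples would add nothing.

I'll read the curves as usual. Both isomers appear ahead of the dihydroxy product, so I'll draw two direct branches from the diamine. Then I'll fit each isomer's early, linear rise and report the ratio of slopes as the enzyme's initial site preference. My answer is that it can begin at either nitrogen.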